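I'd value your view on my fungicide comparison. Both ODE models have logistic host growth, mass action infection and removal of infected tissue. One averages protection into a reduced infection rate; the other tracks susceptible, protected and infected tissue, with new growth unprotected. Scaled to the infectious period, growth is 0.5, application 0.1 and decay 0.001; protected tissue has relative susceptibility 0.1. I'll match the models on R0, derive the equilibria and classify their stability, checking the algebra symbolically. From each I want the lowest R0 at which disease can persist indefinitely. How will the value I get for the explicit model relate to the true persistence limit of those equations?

The obvious reading is that the lowest R0 with a stable endemic equilibrium is the persistence limit. In the averaged model that is 1. In the explicit model, disease removes protected tissue and the replacement growth is unprotected, so an established epidemic raises the crop's susceptibility. The endemic branch then bends back below 1 and ends at a fold, where its stable and unstable parts meet. Taking growth as proportional to healthy tissue and limited by total tissue, I put that fold at roughly 0.47, though the number depends on how you write the growth term.

Could following the transients undo that? If infection arrives while the crop is still growing, it meets less tissue, but more of it is unprotected, so it may establish or fail where the same inoculum in a mature crop would not. That changes which state a trajectory reaches. It cannot remove a stable equilibrium, because the equations and parameters are the same, and trajectories starting near that state will stay there. Just below the fold, an epidemic can linger for a long time before collapsing, but you are asking about indefinite persistence.

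For the equilibria to give the wrong limit, you would need something like sustained oscillations that destabilise the upper branch or survive beyond the fold. Your stability classification would reveal the first. For the second, I see little reason for concern at these rates. Near the fold, I estimate that the other two eigenvalues have real parts around −0.35, so oscillations die away within several infectious periods.

The straightforward reading holds. The fold value you derive should be the true persistence limit of the explicit equations, well below the averaged model's value of 1. Between that limit and 1, starting conditions decide whether disease persists, and below it disease eventually dies out.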